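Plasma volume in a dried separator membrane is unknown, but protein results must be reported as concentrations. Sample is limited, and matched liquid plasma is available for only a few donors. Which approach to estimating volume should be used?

Use sodium in the extract, because plasma sodium stays within a few percent of 140 mmol/L in most people. Extract in a sodium-free buffer such as ammonium bicarbonate, measure a small aliquot by ICP-MS or flame photometry, and subtract a matched membrane blank. Plasma volume in µL is then total sodium in nmol divided by 140. Avoid sodium-containing anticoagulants.

Use your matched donors to check the estimate and each protein's recovery, since sodium elutes more readily than protein. They are too few for a reliable regression. On glass-fiber lateral-flow strips, protein yield per area can be much higher beside the red cells and sodium may not follow it, so check and sample one fixed window, about 5 to 20 mm beyond them.

If sodium is impractical or the blank is high, use membrane area calibrated over the same window against your matched plasma, which consumes no study sample but is less precise. Total protein, assuming 70 g/L, is another fallback, though illness can bias it. Report the concentrations as estimates.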